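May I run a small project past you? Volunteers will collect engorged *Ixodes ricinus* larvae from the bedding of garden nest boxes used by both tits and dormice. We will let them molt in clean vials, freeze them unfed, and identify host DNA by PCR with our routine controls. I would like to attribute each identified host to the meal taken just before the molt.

Most people would assign the host to the latest meal, and here that is correct. Confusion arises in adults, which have fed twice. Some laboratory-reared, membrane-fed *I. ricinus* adults show their larval host, although results differ between labs and researchers using adults should check their own systems.

Your ticks will be unfed nymphs, with only the larval meal behind them. Extract them individually, run your PCR as planned, leave negatives unidentified, and record each tit or dormouse detection as the larval host.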